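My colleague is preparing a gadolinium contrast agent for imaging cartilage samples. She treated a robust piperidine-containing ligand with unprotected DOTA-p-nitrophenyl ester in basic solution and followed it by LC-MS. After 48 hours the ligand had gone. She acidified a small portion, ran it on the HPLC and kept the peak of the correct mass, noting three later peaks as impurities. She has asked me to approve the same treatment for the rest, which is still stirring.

I would hold off, because she has shown only that the amine was consumed. With this reagent, part of the conjugate can carry up to three additional p-nitrophenyl groups, presumably as esters of the chelator's free acids. Her procedure would forfeit that whole share.

She should first compare the three peaks with the product. Mass increases of 121.02, 242.04 and 363.06 would mark them as recoverable. If they match, the remaining mixture needs 3 hours of stirring at 70 °C while it is still basic and unconcentrated. A heated aliquot will settle any doubt about the ligand's stability.

Success means that those peaks vanish from a cooled sample and the product peak increases. Released p-nitrophenol proves little, since leftover reagent also produces it. Any stubborn adduct calls for further heating, checked hourly and abandoned if decomposition begins. These conditions are workable but have not been optimized.

Only afterward should she remove the solvent and run her C18 purification, using 317 nm to locate p-nitrophenol and pooling metal-free, adduct-free fractions of at least 95% purity.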